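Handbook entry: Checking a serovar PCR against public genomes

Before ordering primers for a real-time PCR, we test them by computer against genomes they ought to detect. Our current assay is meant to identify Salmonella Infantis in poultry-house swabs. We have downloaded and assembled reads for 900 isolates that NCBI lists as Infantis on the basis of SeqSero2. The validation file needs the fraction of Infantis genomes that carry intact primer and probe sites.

A quick count would blame the assay for missing genomes that may not be Infantis. Stored calls can disagree with your own run of the same program, often mostly toward one other serovar. Allow for several percent. That estimate rests on one serovar and pipeline without laboratory confirmation, so measure ours.

1. Run SeqSero2 locally, bettercallsal on reads and SISTR on assemblies for all isolates. Record the stored call and SISTR's antigen, cgMLST and overall calls separately, because merging hides conflicts.
2. For each pair of sources, divide matching calls by isolates compared. Sort conflicts by alternative serovar and antigen to expose systematic shifts. Tally incomplete formulas separately, since an undetected antigen may still be present.
3. Set aside isolates with multiple bettercallsal serovars and SISTR quality warnings. In mixtures, SeqSero2 can join different strains' antigens into a third serovar.
4. Add references for every alternative serovar, ideally laboratory-confirmed, to anchor the comparisons.
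5. Build a tree of fliC or fljB for H conflicts, or rfb for O conflicts, including references and undisputed isolates. This examines the disputed character directly.
6. Cluster cgMLST allele profiles and, separately, pangenome gene content, to see whether the wider genome separates too.
7. Relabel or remove groups when local calls, antigen tree and clustering all oppose the stored name. Do so even if the cgMLST label dissents, because it names the nearest reference, whose antigens may differ. Seven-gene MLST can also miss the split.
8. Mark groups renamed by genome similarity alone as unresolved. A reference may be mislabelled, and one serovar can contain distant lineages.
9. Score the primers with and without unresolved groups to show their influence, and confirm representatives with antisera where possible.

Describe agreement among callers as concordance, since bettercallsal takes its reference labels from the same database. Note that our download omits Infantis filed under other names.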